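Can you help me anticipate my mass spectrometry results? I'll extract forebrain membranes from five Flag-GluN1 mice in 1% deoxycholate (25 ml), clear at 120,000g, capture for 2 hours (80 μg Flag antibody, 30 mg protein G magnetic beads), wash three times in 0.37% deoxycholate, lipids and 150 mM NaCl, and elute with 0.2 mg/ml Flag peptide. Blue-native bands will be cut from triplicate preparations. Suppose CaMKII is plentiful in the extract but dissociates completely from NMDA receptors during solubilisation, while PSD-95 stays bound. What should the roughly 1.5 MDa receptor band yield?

To appear in this band, a protein must survive capture and washing, come off with Flag peptide, and migrate at roughly 1.5 MDa. PSD-95 meets all three conditions by travelling with the receptor. Dissociated CaMKII would need an independent route through each.

The most plausible route is nonspecific binding. CaMKII is very abundant in forebrain, and 30 mg of beads offers considerable surface, so some will probably adsorb. However, three detergent and salt washes should remove most of it, and peptide elution selectively displaces material from the antibody's binding site, leaving most adsorbed protein behind. The gel then provides a further separation. Background would have to pass all these steps in amounts approaching those of the receptor to resemble a major component, which is unlikely.

CaMKII's own size also deserves consideration, since it forms holoenzymes of twelve to fourteen subunits. These are roughly 600 to 750 kDa, well below the excised region even allowing for imprecise blue-native calibration. Self-associated holoenzymes or smearing could reach 1.5 MDa, but the 120,000g spin removes large aggregates, and any smaller ones would still have to survive the affinity purification. This could account for a few peptides on a sensitive instrument, but hardly a strong signal. The matching gel slice from untagged mice would help identify such background.

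The band should therefore yield abundant GluN1, GluN2B and GluN2A peptides, together with PSD-95 and probably other stably bound partners such as PSD-93, consistently across the three preparations. CaMKII should be absent or at trace levels despite its abundance in the extract. Its absence would describe the complex that survives deoxycholate, and would not argue against an association in intact synapses.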